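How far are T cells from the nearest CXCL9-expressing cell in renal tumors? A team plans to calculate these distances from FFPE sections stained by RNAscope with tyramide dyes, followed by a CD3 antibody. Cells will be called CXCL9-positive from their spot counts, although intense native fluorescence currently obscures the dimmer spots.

Most people would bleach first, then stain. However, distances depend on positive cells, positive calls depend on spots, and spots require probes to bind RNA. Early alkaline bleaching probably damages that RNA, so sources disappear and distances lengthen. Finished amplification trees tolerate bleaching, whereas dyes may not. Therefore, hybridize, complete AMP1–3, photobleach, and rinse well before introducing HRP or fluorophore. Use 30 minutes of white light in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Evidence is sparse, so verify that POLR2A counts match those of an adjacent unbleached section.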